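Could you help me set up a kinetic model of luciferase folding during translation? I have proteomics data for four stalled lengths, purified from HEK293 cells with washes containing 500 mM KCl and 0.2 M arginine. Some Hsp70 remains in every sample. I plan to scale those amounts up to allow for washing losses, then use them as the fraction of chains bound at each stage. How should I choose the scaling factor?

Don't scale yet, because that Hsp70 may not be on luciferase. Your wash can remove the 40S subunit, uncovering ribosomal segments that Hsp70 appears to bind.

First divide each protein's iBAQ abundance by the large-subunit mean and look for 40S depletion. Next, compare Hsp70 across your four lengths. Then run crosslinking mass spectrometry, searching every ribosomal protein alongside Hsp70 and luciferase, and confirm that luciferase itself yields links.

Flat occupancy with exclusively ribosomal contacts indicates probable background, which scaling would only magnify. In that case, fit your model to gentler purifications or in-cell measurements.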